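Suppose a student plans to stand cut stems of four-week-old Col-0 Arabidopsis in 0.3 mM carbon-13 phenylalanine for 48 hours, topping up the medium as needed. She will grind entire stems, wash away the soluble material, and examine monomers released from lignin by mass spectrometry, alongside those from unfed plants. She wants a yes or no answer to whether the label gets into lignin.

**Question 1. When does grinding entire stems give a misleading picture of phenylalanine labeling?**

It misleads when the goal is to quantify labeled pools or flux after a six-hour feed. At 0.3 mM, that feed leaves free labeled phenylalanine and p-coumarate some twenty to thirty times more concentrated in the lowest 2 cm than above it. Grinding everything together weakens the signal and averages very different labeling states, so such work calls for harvesting the base alone.

**Question 2. Which feature of her plan determines whether that matters?**

She asks only whether incorporation occurs. Labeled monomers from anywhere along the stem answer that question, and 48 hours at 0.3 mM is enough to detect them in whole stems. Her conclusion does not require even labeling.

**Question 3. How should she proceed, and what can she claim?**

Heavy monomers clearly above the natural isotope background of the unfed plants confirm that label entered lignin, without giving its rate or location. That is all she needs, so she should grind whole stems as planned.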